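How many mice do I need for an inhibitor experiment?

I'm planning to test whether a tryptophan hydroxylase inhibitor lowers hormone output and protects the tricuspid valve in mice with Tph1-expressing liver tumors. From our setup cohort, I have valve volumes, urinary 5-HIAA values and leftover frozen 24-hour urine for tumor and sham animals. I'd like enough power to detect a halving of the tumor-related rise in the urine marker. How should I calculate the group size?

Best answer: Reassay that urine for unconjugated serotonin and creatinine first. Mouse 5-HIAA may hardly rise despite right valve disease, leaving your drug almost no excess to reduce.

Calculate y = ln(serotonin/creatinine) per mouse. Experience elsewhere is mixed, so verify that y distinguishes your groups and follows valve volume better than 5-HIAA does.

If it does, let F = exp(mean tumor y − mean sham y). Halving the excess gives Δ = ln[2F/(F + 1)]. For 80% power at two-sided 5% significance, you need roughly 16 × variance(y)/Δ² mice per group, plus extras for losses.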